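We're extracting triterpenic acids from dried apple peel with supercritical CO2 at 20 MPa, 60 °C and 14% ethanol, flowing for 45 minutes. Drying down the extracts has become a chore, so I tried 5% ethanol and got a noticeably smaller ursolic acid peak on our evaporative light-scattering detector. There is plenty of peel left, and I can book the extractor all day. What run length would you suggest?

Most people would treat the best yield as the available total, calculate a slower rate for 5%, and solve for time. That can greatly overestimate recovery, because reducing ethanol may reduce the level where extraction stalls. In other cases the leaner mixture keeps working and gets close. Experience differs among laboratories, so find out which applies to your peel.

Calibrate the detector first, as its nonlinear response can exaggerate your loss and understate dilute fractions. Then run both recipes for at least 90 minutes, changing vials every 15. Express the running totals as milligrams per gram of peel, never as percentages of each run's final amount.

Fit each series to Y = A × (1 − exp(−kF)), with F = flow × time / peel mass. Above all, let each have its own plateau A.

Now look at the 5% series beyond 45 minutes. If it has levelled, twice the time brings only about a tenth more. Re-extract that residue at 14% to confirm product remains, then keep the richer recipe and stop when it flattens. If the series is still rising, choose your run length from its measured gains.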